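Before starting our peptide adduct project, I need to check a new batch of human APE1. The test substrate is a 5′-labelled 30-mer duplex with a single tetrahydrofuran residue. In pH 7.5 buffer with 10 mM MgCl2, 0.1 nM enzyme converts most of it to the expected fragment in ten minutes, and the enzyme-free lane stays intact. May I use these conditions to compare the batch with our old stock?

Yes, keep those conditions. Low magnesium, pH 6.8 and longer incubations become necessary when APE1 must cut a lesion such as a peptide-thiazolidine, which can look resistant in standard buffer. Your substrate is tetrahydrofuran, a stable abasic analogue that APE1 cleaves readily at 10 mM magnesium. It carries no adduct to trace with a 3′ label.

Dilute both batches identically and take early time points, while less than about a fifth of the DNA is cut. Divide product signal by total lane signal, and compare initial rates per amount of enzyme.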